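When judging a surfactant antiseptic from tests of a finished mouthwash, it is natural to assign the result to the labeled active and ask only whether excipients add activity. But an excipient can suppress the active, and a finished product can greatly understate its active's potency. Benzoate, a common preservative, weakens cetylpyridinium chloride (CPC) against SARS-CoV-2. In a 30-second exposure in simulated oral secretions, 0.07% CPC alone reduces infectivity by more than 5 log10. A rinse containing 0.07–0.1% CPC with 0.1% sodium benzoate and citrate gives only about 3 log10 and misses the 4 log10 virucidal standard.

Benzoate is sufficient to cause suppression. With pH adjusted, adding 0.07% benzoic acid to about 0.11% CPC reduces killing, whereas adding 0.12% citric acid does not. Whether benzoate accounts for the rinse's whole shortfall isn't established. A likely but unproven explanation for the suppression is that benzoate binds CPC and lowers its critical micelle concentration, leaving less free surfactant to attack the viral envelope.

To establish an active's potency, test it alone at the product's concentration, then add each suspect excipient back separately, matching pH, soil load and contact time. For CPC, start with benzoate. This reveals potency that the product hides, which can be a hundredfold or more in surviving virus, and identifies the antagonist. If killing reaches the detection limit both with and without an excipient, mild suppression could be hidden, so dilute or shorten exposure before ruling it out.

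Suppression is not a feature of every formulation. CPC rinses can exceed 5 log10, including with isopropyl myristate, and 23% ethanol does not detectably weaken ethyl lauroyl arginate. In patients, the benzoate-containing rinse also appears to lower salivary virus more briefly than a CPC rinse that is stronger in vitro, though benzoate's role there isn't established. Nor is the effect established for other aromatic anions, cationic surfactants, microbes or exposure conditions, but don't assume those combinations are free of it. Start with the same add-back design.

Testing the finished product is still right when its own performance is the question. If product data are all you have, attribute the result to the formulation, and do not conclude from a weak benzoate-containing rinse that CPC itself is weak.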